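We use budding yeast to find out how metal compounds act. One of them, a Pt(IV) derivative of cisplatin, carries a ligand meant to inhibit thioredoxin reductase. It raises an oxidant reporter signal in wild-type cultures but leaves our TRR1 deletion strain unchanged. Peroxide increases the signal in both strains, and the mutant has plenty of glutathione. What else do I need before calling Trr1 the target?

You need to show that the mutant unpacks the compound. Pt(IV) must be reduced to free its ligand, and Trr1 helps keep protein cysteines reduced. Those cysteines can activate Pt(IV), so your deletion might remove both the target and the means of activation, however abundant glutathione is. Peroxide shows only that the reporter can rise.

Expose each strain to vehicle, conjugate, cisplatin, ligand, and the two free agents together at equal molar doses. Cisplatin bypasses reduction, so a mutant that responds to it while ignoring the conjugate may have a delivery problem.

To decide, harvest washed cells early, midway and late. Quantify total platinum by ICP-MS, and intact conjugate and liberated ligand by LC-MS. Equal platinum with less liberated ligand indicates impaired activation, leaving the target unresolved. If entry and release both match, the missing signal supports Trr1 dependence.

Findings on cellular Pt(IV) reductants are mixed and may not transfer to yeast, so let these measurements tell you whether the concern applies.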